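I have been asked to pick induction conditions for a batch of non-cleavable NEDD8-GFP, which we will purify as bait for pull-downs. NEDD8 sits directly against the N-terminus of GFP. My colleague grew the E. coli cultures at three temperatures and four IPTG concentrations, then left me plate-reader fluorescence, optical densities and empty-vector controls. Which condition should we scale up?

This junction gives me a moment's pause. In mammalian cells it leaves GFP almost dark, and I would want a spacer and a measurement of brightness per unit of protein before trusting the signal. But these cultures are E. coli, where the direct fusion is fully bright, so I can keep the plasmid and use the readings.

I'll subtract medium blanks, divide fluorescence by optical density, and subtract the corresponding empty-vector value. Then I'll choose a condition combining strong expression with good growth and run our usual solubility gel before scaling up.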